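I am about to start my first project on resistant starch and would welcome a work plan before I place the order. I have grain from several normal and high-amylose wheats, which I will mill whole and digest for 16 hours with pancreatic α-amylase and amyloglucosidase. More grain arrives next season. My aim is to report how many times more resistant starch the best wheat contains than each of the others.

Order two distinct lots of pancreatic α-amylase, with enough of the main one to cover both seasons. Bottles with the same stated activity can give wholemeal results about twofold apart. Good replicates won't warn you, and neither will kit controls or purified starch, which stay almost level.

For the main comparison, grind every sample the same way, use no fewer than three biological replicates, and assay the wheats together, correcting to dry weight. Write the enzyme's own lot number beside each result, because values without one can't be compared directly. Store portions of one normal and one high-amylose wholemeal now, and include both with the kit controls whenever you run the assay.

Then do the comparison again with your second lot. For your aim, this matters most. A lot change may lift one flour far more than another, so "how many times more" can have two answers, however carefully you pair the samples. If it does, give each lot's answer and restrict your claim to what both show. Expect a severalfold lead over normal wheat to hold up better than a gap between two high-amylose wheats.

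Should you need to replace your main lot, first run old and new on the same flours on several occasions, leaving every other reagent alone. For each flour, compute ln(new result/old result) in each of the n runs, and find the mean m and standard deviation s. The lot factor is exp(m), and its interval is exp(m ± t × s/√n), using Student's t with n − 1 degrees of freedom. A blanket adjustment requires factors that agree among flours. Failing that, or with no old enzyme left, measure your saved samples again together.

Keep spare grain too. If the lots conflict, isolate its starch and assay that with both. Agreement there points towards something else in the flour, although the starch figure is no substitute for the wholemeal one.

These precautions rest on sparse evidence. They will show whether your conclusion survives a change of lot, but not which lot gives the true value.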